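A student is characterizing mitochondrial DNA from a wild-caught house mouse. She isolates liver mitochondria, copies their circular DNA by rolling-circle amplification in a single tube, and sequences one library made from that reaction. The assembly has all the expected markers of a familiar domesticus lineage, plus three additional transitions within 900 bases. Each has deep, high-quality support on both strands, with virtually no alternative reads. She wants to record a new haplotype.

Question 1. When would a local group of unexpected variants cast doubt on the source of an assembly?

Answer. It would do so when the genome was built from separately handled PCR fragments and the discrepancies followed their boundaries, especially if another lineage explained them. The discordant fragment and at least one of the others would then need re-amplifying from the original DNA. Confirming only the discordant one falls short because all the others might be from the wrong animal.

Question 2. Does that concern apply to this mouse?

Answer. It does not. The entire circle was amplified in one tube and carried into one library. The 900-base stretch was never handled apart from the rest, so it could not have been exchanged for another mouse's fragment. The complete set of lineage markers agrees with this.

Question 3. What should the student do next?

Answer. She should accept the three well-supported transitions, compare the sequence with deposited mouse genomes, and record the haplotype as new if none matches. Mutations sometimes fall near one another by chance, and their spacing here calls for no further amplification.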